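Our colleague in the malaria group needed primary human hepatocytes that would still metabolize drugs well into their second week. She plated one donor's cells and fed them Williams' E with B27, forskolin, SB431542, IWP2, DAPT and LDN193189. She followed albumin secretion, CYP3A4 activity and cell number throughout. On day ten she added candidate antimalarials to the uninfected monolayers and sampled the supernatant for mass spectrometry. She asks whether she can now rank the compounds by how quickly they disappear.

She can, and her medium was a sensible choice. These five supplements become a concern when hepatocytes must support Plasmodium falciparum liver stages. The mixture preserves differentiation yet supports schizont numbers and size poorly, so for infection work each additive has to be chosen by its effect on the parasite.

Her monolayers were uninfected. She is measuring a function of the differentiated hepatocyte, which is what the mixture was designed to maintain. There is no reason to take the recipe apart, and the usual analysis applies.

She should confirm from her records that CYP3A4 activity and cell number were adequate on day ten, and allow for any compound loss in cell-free wells. She should then plot the natural logarithm of the fraction remaining against time and take the negative slope as the rate constant, k. The half-life is 0.693/k, and apparent intrinsic clearance is k multiplied by the incubation volume and divided by the number of cells. She can rank on that value, reporting compounds that barely decline as below the assay's limit.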